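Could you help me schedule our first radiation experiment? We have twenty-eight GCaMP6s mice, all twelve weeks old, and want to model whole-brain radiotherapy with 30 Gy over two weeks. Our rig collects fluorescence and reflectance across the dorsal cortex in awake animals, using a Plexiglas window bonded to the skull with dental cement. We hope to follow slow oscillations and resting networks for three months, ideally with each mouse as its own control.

The most important decision is to keep the windows off until radiation is finished, even though that costs you the individual baselines. This regimen can impair an installed window's optics, making activity look weaker and less correlated. Only treated mice would acquire that defect, and only after baseline, so adding shams would not rescue the comparison.

1. Randomly assign the mice to radiation or matching sham anesthesia. The second cohort is your reference.
2. Give 3 Gy per weekday for ten sessions, counting the last as day 0.
3. Install windows in both cohorts at roughly days 7–14, provided scalps and weights are satisfactory. This timing is a practical guess.
4. Allow recovery, then spend a week accustoming the animals to head restraint.
5. Record both cohorts near days 28, 56, and 84. Controls need every visit, or aging of mice and windows could pass for a treatment effect.
6. At each visit, measure raw fluorescence, reflectance, and vessel sharpness with identical illumination and camera settings.
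7. Correct for hemoglobin absorption, then compare spectra and networks between cohorts at each time point.

A loss concentrated in certain frequencies, above the noise floor, argues for biology, whereas a uniform loss should send you back to the optical checks. Real declines are plausible, so examine 0.5–4 Hz separately from slower activity, which may change later. Remember that amplitude goes as the square root of power, so halving power lowers amplitude by about 30%.

Support for the window concern is only preliminary. Its mechanism, size, and dose threshold are unknown, and it may not apply to glass, lower doses, or fields that miss the implant. If you cannot do without baselines, first demonstrate in living mice that exposed and sham windows remain optically equivalent for the full three months.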